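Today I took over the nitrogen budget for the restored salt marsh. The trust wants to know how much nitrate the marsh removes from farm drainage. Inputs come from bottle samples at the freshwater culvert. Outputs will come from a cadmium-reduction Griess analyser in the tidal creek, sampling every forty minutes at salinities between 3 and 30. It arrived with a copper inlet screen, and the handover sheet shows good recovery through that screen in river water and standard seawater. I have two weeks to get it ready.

Any nitrate signal I lose at the creek will be credited to the marsh, so that screen is my first concern. Copper at an inlet can erase half the reading or more while leaving believable tidal cycles.

The handover checks do not settle this. Cadmium systems cope well with Cu(II), but creek water brings thiols and chloride together, and these seem to stabilise leached copper as Cu(I). That probably destroys the diazonium intermediate before colour develops. River water and standard seawater can both pass, even when mixed, and so can a Cu(II) spike. The mechanism is an inference, but I can measure the bias myself.

First, I will build the inlet I intend to deploy, with a 0.45 µm polyethersulfone filter and a plastic holder and guard. I will also remove copper alloys and copper paint from the mounting. Moving the screen outward is no guarantee, because nobody has established a safe gap.

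Second, before considering any biocidal part, I will fetch fresh creek water at low, middle and high salinity. Replicate portions will go through that part and through the plastic inlet, standing for forty minutes in each. I will calculate percentage bias as 100 × (candidate/plastic − 1) and reject anything whose loss exceeds replicate scatter.

Third, I will challenge the screen with nitrate in artificial seawater plus 8 mg/L glutathione, again alongside plastic, so that it definitely meets a thiol.

Fourth, I will schedule filter changes and adjust their frequency to the growth I find, adding mechanical cleaning if necessary.

Finally, I will collect bottles away from the deployed inlet, timed to its draws, and plot the percentage difference against salinity. Copper losses tend to deepen in saltier water, so I could not rescue the budget afterwards with one correction factor.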